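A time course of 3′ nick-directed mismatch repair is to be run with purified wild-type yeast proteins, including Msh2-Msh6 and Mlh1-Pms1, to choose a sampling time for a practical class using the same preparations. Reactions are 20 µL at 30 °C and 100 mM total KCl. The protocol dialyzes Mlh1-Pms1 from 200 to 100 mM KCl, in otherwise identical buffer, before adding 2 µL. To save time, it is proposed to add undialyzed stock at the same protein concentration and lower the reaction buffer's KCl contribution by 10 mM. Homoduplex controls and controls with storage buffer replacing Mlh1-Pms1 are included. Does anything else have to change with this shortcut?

Two microlitres in twenty is a tenfold dilution, so dialyzed Mlh1-Pms1 brings 10 mM KCl to the reaction and undialyzed stock brings 20 mM. Taking 10 mM out of the reaction buffer returns you to 100 mM. That matters because mismatch repair is sensitive to salt, both in its rate and in how strictly it depends on a mismatch.

The two stocks would not be interchangeable if dialysis were also removing something else, such as glycerol, imidazole or a chelator. But you say the buffers are otherwise identical, so those components arrive in the same amounts either way. Protein concentration is matched too. Dialysis can cost some activity through handling or aggregation, so the undialyzed protein might be slightly more active, but your time course will measure the rate of the material the class is going to use. There is no need to show that it matches a dialyzed sample.

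The added drop will briefly be saltier than its surroundings. That disappears on mixing, and the protein has already been sitting at 200 mM, so it meets nothing new. The other proteins experience only a small difference, around 10 mM, if they are combined with the reaction buffer first, which is unlikely to matter during ordinary assembly.

That leaves the question of whether every tube gets the same salt from that 2 µL addition. The homoduplex controls receive the same protein stock, so they come to 100 mM automatically. The controls lacking Mlh1-Pms1 receive storage buffer, which could now mean either of two solutions. The 100 mM dialysis buffer would leave them at 90 mM, whereas the 200 mM buffer that the stock is actually stored in brings them to 100 mM with everything else. Using the latter lets one adjusted reaction buffer serve all the tubes.

Go ahead with the shortcut, with the 200 mM storage buffer in the controls lacking Mlh1-Pms1, and carry that recipe into the class. Nothing else needs to change.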